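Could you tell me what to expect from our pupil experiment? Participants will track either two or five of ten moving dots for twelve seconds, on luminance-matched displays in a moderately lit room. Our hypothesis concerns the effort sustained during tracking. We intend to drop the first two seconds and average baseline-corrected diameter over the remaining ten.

Leaving out the start of a response makes me ask whether the effect could be over before you look. That happens when blocking protein synthesis delays a gene's induction, but its RNA catches up and a late sample shows no inhibition. With pupils, trimming can remove a brief, stimulus-specific response, such as constriction to a motion illusion.

For that to mislead you, however, the effect of interest must be an early, passing one. Yours is sustained effort, which continues as long as people keep tracking, and a late window measures it appropriately.

Expect larger pupils with five targets than with two, provided participants stay engaged. Average seconds two to twelve as planned, and compare the two loads within each person.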